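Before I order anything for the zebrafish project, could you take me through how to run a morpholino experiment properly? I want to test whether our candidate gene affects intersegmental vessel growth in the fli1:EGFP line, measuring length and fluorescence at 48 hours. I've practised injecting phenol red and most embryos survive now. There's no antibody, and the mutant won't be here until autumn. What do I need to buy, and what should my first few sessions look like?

I'd use a splice-blocking morpholino as your main reagent, because RT-PCR lets you verify it without an antibody. Check the target sequence in your own fish first, since polymorphisms can block binding.

From Gene Tools, order one designed to skip an early exon and shift the frame, an independent translation blocker, the standard control and a p53 morpholino. You'll also need flanking primers, RT-PCR reagents, a capped mRNA kit, a rescue construct lacking the morpholino binding sites, tricaine, low-melting agarose and a stage micrometer. Make 1 mM stocks in water (about 8 ng/nL), store them tightly sealed at room temperature, and heat to 65°C for five minutes before use.

I'd plan four sessions:

1. Find the dose. Calibrate a 1 nL drop in mineral oil (about 125 µm across), then inject 1, 2, 4 and 6 ng into the yolk at the one- to two-cell stage, about 50 embryos each. Keep uninjected and control-injected siblings, all at 28.5°C. Run RT-PCR at 24 and 48 hours, sequence the altered band, and choose the lowest effective dose that leaves gross morphology normal.
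2. Test specificity. Titrate the second morpholino, and repeat the first with and without p53 morpholino at 1.5 times its dose. A defect that disappears suggests toxicity.
3. Try rescue. Inject roughly 50 to 200 pg of mRNA at the one-cell stage, including an mRNA-only group.
4. Collect data, repeating across three clutches with about 20 embryos per group. Measure the same five or so vessels above the yolk extension, blinded and with fixed, unsaturated settings, then average per embryo.

Make length your main readout, because EGFP intensity also reflects cell number and transgene dosage. Outcross to keep that dosage uniform, and check staging and circulation, since delay alone can mimic a vessel defect.

Treat the result as provisional until autumn, when you can compare it with the mutant. Extra defects in morpholino-injected nulls would indicate off-target effects.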